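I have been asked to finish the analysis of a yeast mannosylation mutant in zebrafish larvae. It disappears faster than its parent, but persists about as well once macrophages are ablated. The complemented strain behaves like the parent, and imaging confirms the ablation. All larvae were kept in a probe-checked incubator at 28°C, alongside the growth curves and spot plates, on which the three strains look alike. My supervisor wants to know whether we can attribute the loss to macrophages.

Ordinarily I would confirm normal growth in culture and read rescue after immune depletion as immune control, but that reasoning fails when the culture and the animals are at different temperatures. Mice approach 38°C every night, which can stall a mutant that looks healthy at 37°C. Cyclophosphamide can also cool them by roughly a degree, letting that mutant recover for reasons unrelated to immunity.

Could that happen here? Larvae take the temperature of their water, and these shared a 28°C incubator with the cultures. Growth was therefore tested at the temperature the yeast met in the host, and removing macrophages cannot have cooled the fish. I have no reason to add a temperature series or a warming group.

I will go ahead with the standard analysis. For intact and ablated larvae separately, I will subtract the mutant's mean log10 burden from the parent's, then test the strain-by-ablation interaction. If the gap clearly narrows, I will report that macrophages contribute to the mutant's poor persistence, with complementation tying the effect to the gene.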